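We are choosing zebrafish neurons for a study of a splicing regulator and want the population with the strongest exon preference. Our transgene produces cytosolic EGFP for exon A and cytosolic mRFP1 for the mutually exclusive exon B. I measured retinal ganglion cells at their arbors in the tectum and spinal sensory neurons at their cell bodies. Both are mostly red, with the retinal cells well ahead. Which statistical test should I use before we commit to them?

Your retinal values come from axon terminals, while your spinal values come from somata, and no test can separate that from cell identity. In fly motor neurons, soluble reporters of this kind can lean further toward the dominant exon in terminals, which is the direction of your difference. That evidence concerns one fly gene, so check it in fish.

Measure retinal somata against spinal somata first, and add terminals from both if possible. Then repeat with the fluorophores traded between exons, at unchanged settings. For each population and compartment, the calibrated B:A reporter ratio is sqrt(R1 × R2), where R1 is red/green from your present transgene and R2 is green/red from the new one.

To assess location, calculate log2 of terminal B/A over somatic B/A in each fish, and test two-sided. If the sign holds across transgenes, the shift follows the exon. If it flips, suspect the fluorophores. Retinal somata are crowded, so use mosaic labeling and try several background values.

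Choose your population from the matched comparison, and confirm its preference with endogenous RNA.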